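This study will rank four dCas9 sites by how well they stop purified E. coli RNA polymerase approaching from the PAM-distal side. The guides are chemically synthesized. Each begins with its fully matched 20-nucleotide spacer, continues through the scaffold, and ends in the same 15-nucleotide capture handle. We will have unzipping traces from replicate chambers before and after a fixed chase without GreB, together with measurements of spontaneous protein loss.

The capture handle follows the scaffold, which puts it at the 3′ end. Extra bases are a concern in PAM-distal collisions when they dangle from the 5′ end, where they probably help polymerase start separating guide from DNA. Every guide here is paired right up to that end, and all share the handle, so no tail controls or redesign are needed.

We will estimate read-through for each guide, correcting as usual for initial occupancy, failure to restart and spontaneous loss. We will then rank the sites directly, with confidence intervals reflecting variation between chambers.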